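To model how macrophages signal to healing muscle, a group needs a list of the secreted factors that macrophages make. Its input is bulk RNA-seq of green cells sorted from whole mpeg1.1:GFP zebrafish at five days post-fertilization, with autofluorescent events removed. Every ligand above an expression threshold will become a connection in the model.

Sorting selects for *mpeg1.1* transcription, which larval macrophages share with neutrophils, metaphocytes, NK-like and dendritic-like cells. All therefore survive autofluorescence gating.

Lysis pools their RNA, giving B = (1 − f)M + fC, where M is macrophage expression, C is contaminant expression and f is the contaminants' RNA share.

Even when M = 0, B = fC can cross the threshold and create a false connection.

Recovering M requires independent identification. Either shrink f with a second reporter, such as *mfap4*, verifying that contaminant markers fall, or sequence single cells and sum only macrophages per replicate.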